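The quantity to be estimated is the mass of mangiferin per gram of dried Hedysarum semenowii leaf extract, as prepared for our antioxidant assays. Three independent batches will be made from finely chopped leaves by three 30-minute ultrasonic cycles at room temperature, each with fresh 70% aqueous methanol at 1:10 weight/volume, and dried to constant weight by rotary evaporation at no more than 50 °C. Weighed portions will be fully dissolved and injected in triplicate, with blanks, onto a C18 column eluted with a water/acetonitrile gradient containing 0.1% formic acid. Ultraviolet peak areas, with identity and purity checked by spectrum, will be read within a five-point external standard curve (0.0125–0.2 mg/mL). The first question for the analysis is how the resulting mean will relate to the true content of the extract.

It helps to start from how you have defined the quantity. A different methanol-to-water ratio would change how much mangiferin and other material leaves the leaf, and so could appreciably change the milligrams per gram of extract. But your target is the extract made with 70% methanol, as used in your assays, and you dissolve weighed portions completely. Solvent choice and incomplete extraction therefore determine the true content without biasing its measurement. They would matter only if you reported content per gram of leaf or compared differently prepared extracts.

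A more relevant risk is co-elution with a related xanthone such as isomangiferin, whose ultraviolet spectrum is similar enough to pass a spectral purity check. It would inflate the result roughly in proportion to its share of the peak. However, these isomers are normally separable on C18 with an acidified gradient, so a substantial hidden contribution is unlikely if the peak is symmetrical and matches the standard in retention time and width.

Mangiferin's modest solubility could also matter, because an incompletely dissolved standard would make the samples read high. Your top standard of 0.2 mg/mL is readily achievable in aqueous methanol, so a clear stock and a linear curve leave little reason for concern. The mild preparation should also preserve this fairly stable C-glucoside, and any loss during drying would be shared by the material you assay.

The mean should therefore be an essentially unbiased estimate of the mangiferin content of your dried extract, with analytical error of roughly a few percent once the standard's stated purity is allowed for. Multiply the measured concentration by the solution volume and any dilution factor, then divide by the extract mass. Average the injections within each batch, and report the mean and standard deviation of the three batches as milligrams per gram of dried 70% methanol extract.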